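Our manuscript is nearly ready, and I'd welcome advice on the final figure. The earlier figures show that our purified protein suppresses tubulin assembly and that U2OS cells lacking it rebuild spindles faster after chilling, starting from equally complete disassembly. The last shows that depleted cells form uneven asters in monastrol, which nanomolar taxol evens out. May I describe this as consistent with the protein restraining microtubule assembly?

Yes, use that wording. Taxol-rescued asymmetry can mislead when it alone decides a protein's role, since removing an assembly promoter may look the same. That concern has limited, mixed support across labs and needs checking for each protein, which your earlier figures have done. The purified protein inhibits assembly, and its absence speeds regrowth from an equal starting point.

Base the conclusion on those two agreeing results, then show asymmetry with and without taxol as corroboration. Your claim concerns overall assembly, so you can submit without measuring individual plus ends.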